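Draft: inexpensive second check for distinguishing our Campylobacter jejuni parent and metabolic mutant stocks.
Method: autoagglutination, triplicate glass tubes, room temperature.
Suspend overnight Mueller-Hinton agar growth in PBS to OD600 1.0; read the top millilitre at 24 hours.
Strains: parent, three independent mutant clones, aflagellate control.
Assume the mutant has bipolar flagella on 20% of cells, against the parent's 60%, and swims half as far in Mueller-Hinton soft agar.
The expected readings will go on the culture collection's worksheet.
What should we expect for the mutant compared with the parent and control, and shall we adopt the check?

A cell scraped from Mueller-Hinton agar lands in PBS, at room temperature and in air, with the flagella it has already built. Growth essentially stops, so a metabolic difference in growth rate should hardly affect the reading. For the next day, the cell bumps into neighbours, sticks largely through its glycosylated flagellar filaments, and sinks once its clump is large enough.

Does it need a flagellum at each pole to do that? Probably not. The figures of 20% and 60% count bipolar cells, and the remaining mutant cells may well carry one filament. Swimming half as far in soft agar shows that the population still makes working flagella. That distance also depends on growth and chemotaxis, so it cannot be converted into half as much agglutination.

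What happens as the hours pass? With fewer filaments, the mutant might begin clumping more slowly. But at OD600 1.0 encounters are frequent, and growing clumps collect further cells as they settle. The parent will probably clear much of the top millilitre within several hours and then have little further to fall, leaving the mutant the rest of the day and night to catch up. By the time anyone pipettes, an early difference could be gone.

The aflagellate cells should remain mostly suspended. They would show that the assay detects loss of flagella, without showing that it resolves a partial reduction. Likewise, triplicates and three independent clones guard against handling errors and secondary mutations, but cannot separate readings that have reached the same floor.

Could the mutant still differ? Yes, if most of its cells are bare or the metabolic defect alters flagellin glycosylation, but neither is established. An earlier reading might also separate the strains, though that means developing a timing-sensitive assay for what was meant to be a simple stock check.

I would expect the mutant to agglutinate about as fully as the parent at 24 hours, with both reading low and the aflagellate control staying high. Do not adopt this check or enter an intermediate mutant value on the worksheet. Use colony PCR across the mutated locus as the second identifier.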